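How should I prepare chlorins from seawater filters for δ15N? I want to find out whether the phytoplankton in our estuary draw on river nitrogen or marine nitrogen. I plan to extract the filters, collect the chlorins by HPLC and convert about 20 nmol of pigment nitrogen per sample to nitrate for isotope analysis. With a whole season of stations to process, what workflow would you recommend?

Best answer: Start with 6 h of UV in dichloromethane before digestion, and test early whether your extracts need it. Irradiating automatically costs time and adds roughly 0.13 nmol N per mL of solvent.

Strongly alkaline persulfate alone turns nearly all the nitrogen of pure vanadyl octaethylporphine into nitrate, and pure chlorin standards give reproducible δ15N without UV. Neither fact establishes complete conversion for chlorins from seawater.

Pool some spare extract, divide it into replicate 20 nmol N portions and irradiate half. Dry everything under high-purity N2. Add reagent containing 1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL (0.05 M and 0.5 M), and autoclave both sets together, trying 55 min at 120°C first. Give each set its own blanks, carried through every step including HPLC.

Compare nitrate yield and δ15N after blank correction. If both match within the precision you need to distinguish the sources, drop UV for these extracts at this load. If the unirradiated portions yield less or differ isotopically, irradiate the whole season's samples.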